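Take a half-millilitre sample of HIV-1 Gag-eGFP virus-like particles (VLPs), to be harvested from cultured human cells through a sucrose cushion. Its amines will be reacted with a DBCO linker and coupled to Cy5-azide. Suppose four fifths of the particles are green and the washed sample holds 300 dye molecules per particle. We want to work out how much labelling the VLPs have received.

Report 300 as an all-particle mean, and attribute dye to VLPs only after a matched vesicle reaction and two-colour imaging. The reason follows from how the signal adds up.

With V VLPs carrying v dyes on average, and E co-purified extracellular vesicles carrying e, total dye is

D = Vv + Ee.

Dividing by V + E gives v only when v = e. In these human-cell preparations, however, the vesicle minority takes most of the dye and few VLPs are detectably labelled. Here 300 = 0.8v + 0.2e, which even v = 0 satisfies if e = 1,500.

Two unknowns require another measurement. Obtain E as total minus green particles. Label vesicles from mock-transfected cells identically at that concentration, wash, recount and subtract no-linker controls to estimate e. Expect D/E to lie near it, so that vesicles alone can explain D.

Averages still cannot say how many VLPs carry dye. Image GFP and Cy5 at super-resolution, separate peaks over 200 nm apart, and report the Cy5-positive share of green particles as the VLP labelling.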